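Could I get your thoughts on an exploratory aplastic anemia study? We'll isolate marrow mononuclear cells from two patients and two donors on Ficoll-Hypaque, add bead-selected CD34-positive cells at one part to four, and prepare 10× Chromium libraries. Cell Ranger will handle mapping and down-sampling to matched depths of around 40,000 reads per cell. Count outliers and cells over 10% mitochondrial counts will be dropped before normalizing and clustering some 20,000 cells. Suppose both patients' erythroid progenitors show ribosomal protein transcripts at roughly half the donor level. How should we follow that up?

Before assigning a twofold fall to disease, it helps to ask whether preparation could produce it. Ficoll-Hypaque exposes cells to a dense medium, while washing, chelator, antibody beads and columns add chilling and mechanical stress. These can induce stress transcripts, but ribosomal protein mRNAs are abundant and long-lived, and acute stress mainly suppresses their translation. Halving them selectively in patients during comparable, prompt processing is unlikely.

The gradient and beads also select which cells are seen. Aplastic marrow yields few CD34-positive cells, so the enriched fraction may be less pure, and the erythroid cluster may contain a different mix of stages. Ribosomal transcripts decline as a share of the library when globin rises, so a marked shift towards later cells could contribute substantially. Matching read depth would not correct that, but the existing data can reveal it.

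Finally, red cells and reticulocytes carried through the gradient can release globin RNA into the droplets. To halve other transcripts by dilution, this would have to supply about half of each cell's counts. That is much more than typical background and would be obvious in lymphocytes too.

The result is best treated as a plausible lead towards reduced ribosome production in patient erythroid progenitors. First compare each individual's cells at matched erythroid stage and cell-cycle phase, excluding globin from normalisation and checking molecule counts and losses at the mitochondrial filter. Examine other lineages to see whether the change is erythroid-specific. If it persists, confirm it by RT-qPCR in equal numbers of stage-sorted progenitors from additional patients and donors, ideally before treatment. Then measure pre-rRNA, protein synthesis and erythroid colony formation, and review the patients for inherited marrow failure, including ribosomal protein gene defects. With two patients, the finding justifies that work but cannot distinguish a cause of marrow failure from a response to it.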